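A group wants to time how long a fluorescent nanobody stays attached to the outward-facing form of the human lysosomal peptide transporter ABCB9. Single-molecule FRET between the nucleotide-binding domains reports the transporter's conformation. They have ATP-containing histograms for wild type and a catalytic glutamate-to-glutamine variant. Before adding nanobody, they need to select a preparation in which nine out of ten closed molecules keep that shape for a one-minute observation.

The selection rule follows from treating opening as a random event. If a closed molecule opens at rate k, the fraction S that has not yet opened obeys dS/dt = −kS. Hence S = exp(−t/τ_closed), where τ_closed = 1/k. Requiring S = 0.9 at 60 seconds gives τ_closed = −60/ln 0.9, or about 570 seconds.

Histograms cannot supply that number. With closing rate c, the closed fraction is c/(c + k). Multiplying both rates by a hundred leaves that fraction, and the dominant structure, unchanged while making every closure a hundred times shorter.

Nor can the genotype supply it. A normal closure comprises the wait for hydrolysis plus the wait for reopening. The variant instead waits for closure to reverse. When hydrolysis is quick and the two exits are similarly slow, nothing is gained. Bovine MRP1 lasts around 30 seconds in either form, whereas the same substitution gives TmrAB tens of minutes. Vanadate retains ADP after hydrolysis, but some transporters remain largely open with it. Both candidates therefore need measuring.

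First, set up the variant, wild type with 1 mM orthovanadate, and wild type alone. Maintain 5 mM Mg-ATP and saturating peptide in each. These concentrations are starting points taken from MRP1.

Second, sample new fields until closed occupancy stabilizes, and record its value.

Third, collect traces well beyond the untrapped dwell, using slow frames and minimal light. Timing closures near ten minutes demands very low exposure, at the risk of overlooking short openings.

Fourth, report molecules that never close and omit them when calculating rates.

Fifth, distinguish reversible FRET drops from permanent dye loss. High FRET disappears at the combined rate k + k_bleach, so k = 1/τ_observed − k_bleach.

Finally, select a preparation with enough closed molecules, a clear advantage over untrapped wild type, and 1/k above about 570 seconds. If none passes, follow conformation during binding and censor each observation when the transporter opens.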